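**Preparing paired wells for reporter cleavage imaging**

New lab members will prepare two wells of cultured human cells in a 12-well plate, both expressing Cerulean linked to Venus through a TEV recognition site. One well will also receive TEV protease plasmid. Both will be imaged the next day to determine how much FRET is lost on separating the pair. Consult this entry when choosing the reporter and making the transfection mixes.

The usual choice, a canonical site directly before Venus, is only partly cut overnight in human cells. Expect over half the FRET to remain, even with abundant protease.

1. Retain glycine at P1′, just after the cut, because methionine there nearly abolishes cleavage.
2. Insert FLAG directly after that glycine, because this makes cleavage nearly complete with much less protease plasmid.
3. Give both wells 100 ng of this reporter and one well 100 ng of protease plasmid, so that the other supplies the uncut value.
4. Image after overnight incubation, expecting near-zero FRET with protease, and report the difference between wells.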